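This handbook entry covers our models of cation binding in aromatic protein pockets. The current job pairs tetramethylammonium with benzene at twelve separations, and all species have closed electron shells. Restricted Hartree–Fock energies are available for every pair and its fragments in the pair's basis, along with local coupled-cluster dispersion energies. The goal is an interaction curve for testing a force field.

1. Check for unpaired electrons. In radicals, the HFLD reference energy should by default come from unrestricted Hartree–Fock, because only dispersion needs restricted orbitals. These species have closed shells, so both treatments give the same energy.
2. Keep the restricted energies, since an unrestricted rerun would add nothing.
3. At each separation, calculate E(pair) − E(cation) − E(benzene), using the energies in the pair's basis to correct for basis set superposition.
4. Add the dispersion energy, which Hartree–Fock omits, and plot the curve as usual.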